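Skimming the Cas12a literature, I might think that counting decoy sites tells me how much background DNA will delay this target-seeking enzyme. It doesn't. Guides with equal counts are slowed very differently, probably because they stay stuck for different times.

In guanidine synthesis, the base tetramethylpiperidine looks too bulky to react, yet it steals the intermediate from the intended amine, and its adducts become the main side products. Both rivals take more of a shared partner than a simple estimate allows.

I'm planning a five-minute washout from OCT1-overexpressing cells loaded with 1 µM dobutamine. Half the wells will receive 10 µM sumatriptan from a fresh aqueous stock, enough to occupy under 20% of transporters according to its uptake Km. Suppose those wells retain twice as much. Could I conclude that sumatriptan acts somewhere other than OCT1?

My occupancy figure is the decoy count, and OCT1 is the shared partner. The figure describes only the outer face, whereas sumatriptan may accumulate and compete at the inner one. I would underrate it and go hunting for an unnecessary second target.

So I couldn't conclude that. Roughly doubled retention, present by two minutes, is what this pair gives in such cells, despite low occupancy and whether or not uptake looks inhibited. I'll repeat the washout in empty-vector cells, where an OCT1-dependent gap should shrink or vanish, and measure intracellular sumatriptan. A high level would support blockade from within, without proving it.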